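A brain spectroscopist would naturally assign a certain magnetic resonance peak to myo-inositol. In mouse lumbar spinal cord, however, that peak probably comes mostly from glycine, which resonates at almost the same position. The familiar compound gets credit for both.

Likewise, someone blotting brain extracts may take a band for secreted amyloid precursor protein, although the full-length form can bind the same antibody and travel nearly as far. In each case, two things occupy one position, and the expected one is overcounted.

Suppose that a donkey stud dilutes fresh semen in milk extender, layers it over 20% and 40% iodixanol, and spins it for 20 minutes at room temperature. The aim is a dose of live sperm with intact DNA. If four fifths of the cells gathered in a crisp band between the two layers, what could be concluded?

Here too, a position is being asked to establish identity. An interface stops everything denser than the liquid above and lighter than the liquid below. The band corresponds to the peak, and damaged sperm could be its glycine, inflating the apparent supply of good cells. The stud could claim high recovery, but nothing about quality.

In stallions, dead and DNA-fragmented sperm do float on 40% iodixanol, which is merely a cushion. They separate from intact sperm at about 30% (1.163 g/ml). Donkeys may be similar, but that needs checking.

Mix extended semen equally with 60% stock, place this 30% suspension between 40% and 20% layers, and spin at 1,000 × g for 20 minutes. Collect the 20%/30% interface. Before breeding with it, test viability and fragmentation in every band: damage should concentrate on the cushion.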